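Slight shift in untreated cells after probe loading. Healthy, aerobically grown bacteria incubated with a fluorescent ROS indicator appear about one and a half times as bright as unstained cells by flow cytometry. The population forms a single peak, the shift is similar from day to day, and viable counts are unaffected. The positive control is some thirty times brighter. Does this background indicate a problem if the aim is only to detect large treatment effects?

No, this is normal background. Aerobic metabolism and slight spontaneous oxidation of the probe both add fluorescence, and your positive control leaves ample room to detect large effects.

Use stained, untreated cells as the baseline and report the fold change in median fluorescence, keeping loading time, light exposure and detector settings constant. Include the positive control in each run.

When you begin treatments, add an unstained, treated sample and check forward scatter, since treatment can raise autofluorescence or enlarge cells, making them brighter without more ROS. If a treatment damages membranes, a compatible permeability stain will help flag altered probe uptake. The loading protocol itself can stay as it is.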